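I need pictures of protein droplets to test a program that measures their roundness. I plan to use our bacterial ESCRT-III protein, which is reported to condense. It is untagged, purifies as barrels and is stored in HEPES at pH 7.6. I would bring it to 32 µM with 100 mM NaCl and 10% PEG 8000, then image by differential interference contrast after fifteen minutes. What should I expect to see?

People usually ask first whether a fusion tag will distort the behaviour, but your protein has none. I would look instead at the fact that it enters the experiment already built into a larger structure.

Regions that are flexible in a free subunit can become folded and tied up when it assembles. They are then probably unavailable for the loose, shifting contacts that hold a droplet together, and crowding just pushes the finished particles into clumps.

Your barrels are such particles, so expect a cloudy sample full of irregular aggregates. You would have no round objects for your program, and might decide that the batch was bad or the report wrong.

The subunits can make spherical droplets, but you have to release them before they meet PEG and salt. Prepare 64 µM protein in 4 M urea, then add an equal volume of 2 M urea, 200 mM NaCl and 20% PEG, with both solutions in 20 mM HEPES at pH 7.6. This gives your intended mixture plus 3 M urea, which must stay in the sample. Confirm by light scattering and circular dichroism that it separates the barrels while sparing the folded core. Before calling the pictures condensates, image an assembly-defective mutant without urea too. Droplets there indicate that disassembly, rather than denaturation, is responsible.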